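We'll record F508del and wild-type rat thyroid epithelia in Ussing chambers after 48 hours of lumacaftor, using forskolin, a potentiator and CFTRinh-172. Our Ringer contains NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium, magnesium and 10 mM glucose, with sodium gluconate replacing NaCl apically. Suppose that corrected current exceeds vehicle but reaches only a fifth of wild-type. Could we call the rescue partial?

A weak response in a defined solution raises the question of whether the cells had everything they needed, since a missing ingredient can pass for limited ability. For corrector-rescued F508del-CFTR, the ingredient to look for is phosphate. Without it, lumacaftor-rescued current in these cells falls about fourfold while wild-type holds, shrinking the percentage.

Your Ringer, though, supplies about 3.6 mM on both sides, and your gluconate substitution preserves the apical sodium that phosphate needs to act. So yes, you could call it partial. Report inhibitor-sensitive current as a percentage of wild-type, with the vehicle value alongside.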